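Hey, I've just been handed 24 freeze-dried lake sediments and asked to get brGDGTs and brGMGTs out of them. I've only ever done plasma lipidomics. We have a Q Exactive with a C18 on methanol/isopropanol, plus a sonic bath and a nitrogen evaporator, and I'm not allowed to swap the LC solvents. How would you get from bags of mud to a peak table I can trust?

I'd sonicate, filter and run the total extract on your existing system. Methanol/isopropanol on C18 works for both groups, although it generally won't separate the 5- and 6-methyl brGDGT isomers. Ask now whether the project needs temperature estimates from MBT'5Me, because that means sending splits to a normal-phase APCI lab.

Try two samples first. Weigh about 1 g of ground sediment into glass tubes with PTFE-lined caps (3 to 5 g if organic-poor) and add about 100 ng of C46 GTGT internal standard. Sonicate for 15 minutes in 10 mL of 2:1 dichloromethane/methanol, centrifuge or settle, and collect the liquid. Repeat twice, then dry the combined extracts under nitrogen below 40 °C. Redissolve in 250 µL of isopropanol with sonication, add 250 µL of methanol and pass through a 0.2 µm PTFE filter. Keep half in reserve.

Inject 2 to 5 µL and try a ramp from mostly methanol to about 60% isopropanol over 30 minutes, followed by a wash. Use your plasma positive electrospray settings, scanning m/z 700 to 1400 at 70,000 resolution with an MS/MS inclusion list. If a fivefold dilution gives much more than a fifth of the signal, run diluted or clean up on silica, discarding a 9:1 hexane/dichloromethane wash and collecting in 1:1 dichloromethane/methanol.

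In Skyline, extract protonated, ammonium and sodium ions at 3 ppm. Protonated brGDGTs Ia, IIa and IIIa are 1022.0097, 1036.0253 and 1050.0410, with each ring subtracting 2.0157. The main trap is that brGMGTs, at 1019.9940, 1034.0097 and 1048.0253, exactly match Ib, IIb and IIIb. Look for separate peaks that lack the usual fragments from losing one alkyl chain, ideally matched to a borrowed, characterised extract. For brGMGT-1a (1019.9940), start in the minute after Ia, including its tail. It may give two peaks, presumably isomers, so integrate both if MS/MS confirms them. Its position may vary with your method, so check the whole trace, and locate the heavier brGMGTs separately.

Run the batch randomised, with two extraction blanks, three duplicate extractions and a pooled QC every six injections. Inspect every integration, and flag peaks below five times the blank or above 20% QC CV. Report amounts as C46 equivalents per gram, since response factors differ.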